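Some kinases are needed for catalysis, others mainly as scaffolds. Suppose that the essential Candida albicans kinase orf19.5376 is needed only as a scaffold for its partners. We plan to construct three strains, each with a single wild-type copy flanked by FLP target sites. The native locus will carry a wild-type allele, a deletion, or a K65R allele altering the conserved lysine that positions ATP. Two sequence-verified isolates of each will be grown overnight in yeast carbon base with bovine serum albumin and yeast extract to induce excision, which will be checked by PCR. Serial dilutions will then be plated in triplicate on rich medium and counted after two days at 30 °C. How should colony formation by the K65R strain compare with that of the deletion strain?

If only the scaffold is needed, I expect a catalytically impaired protein to keep cells alive once the wild-type copy is excised. So I'll imagine getting the opposite result, with K65R dying like the deletion despite correct sequences and clean excision, and ask what those checks missed.

The obvious gap is that neither looks at protein. K65R might fold poorly or be degraded, removing the scaffold along with the activity. But lysine to arginine preserves the charge, sits in the ATP pocket, and is a standard way of impairing catalysis while retaining the fold. The allele also keeps its native promoter. To mimic a deletion, it would have to lower the protein below the level needed for growth, and nothing here suggests so severe an effect. I consider that unlikely, and would check abundance by immunoblot if the strain unexpectedly failed.

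I can also imagine colonies appearing from cells that escaped excision, since PCR on a culture can miss a small minority. Yet a minority that small would give only a correspondingly small colony count. It could explain a few survivors on the deletion plates, but could not bring K65R up to wild-type numbers.

Finally, K65R could retain a little activity. That would matter if I were using growth to prove that catalysis is dispensable, but here dispensability is the premise, so residual activity leaves the prediction unchanged.

I therefore expect the K65R strain to form far more colonies than the deletion strain, with numbers and sizes close to those of the strain retaining a native wild-type allele. The deletion strain should give few or no normal colonies, probably orders of magnitude fewer depending on excision efficiency, and those that appear should mostly still carry the excisable copy.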